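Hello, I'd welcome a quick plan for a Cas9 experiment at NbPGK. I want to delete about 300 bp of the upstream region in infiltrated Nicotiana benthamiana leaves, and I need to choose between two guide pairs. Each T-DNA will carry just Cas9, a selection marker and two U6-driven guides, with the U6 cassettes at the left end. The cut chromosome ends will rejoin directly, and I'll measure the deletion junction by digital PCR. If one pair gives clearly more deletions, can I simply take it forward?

Yes, that comparison answers your question.

The end at which U6 sits matters when it is attached to a knock-in donor. In leaf assays at NbPGK, it raises reporter signal about fourfold from the donor's right end and gives no detectable gain from the left, which is why such donors are compared both ways. Your constructs contain no donor. There is no repair template for transcription to open and no homology arm for extra sequence to protect. Your U6 promoters simply make guide RNA, and the left end of the T-DNA is an ordinary place for them.

1. Clone both guide pairs into the layout you describe.
2. Infiltrate matched plants at the same Agrobacterium density, with your usual replicates.
3. Harvest the infiltrated tissue at the same time and extract genomic DNA.
4. Divide deletion-junction copies by copies of an uncut reference region, and compare the pairs.

Keep the cassettes where they are and take forward the pair with the higher deletion fraction.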